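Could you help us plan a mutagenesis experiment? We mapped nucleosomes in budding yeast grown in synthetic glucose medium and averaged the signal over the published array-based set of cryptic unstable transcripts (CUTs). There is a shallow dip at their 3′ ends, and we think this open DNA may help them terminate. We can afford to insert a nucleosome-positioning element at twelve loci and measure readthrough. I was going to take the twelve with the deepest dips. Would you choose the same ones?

Lists like yours arise by comparing hybridisation signals from cells with and without Rrp6 and recording regions that appear to increase. Some stable transcripts can slip in, and stable transcripts tend to have open DNA at their 3′ ends. A modest number could account for your whole dip. Choosing the deepest dips would then favour exactly the loci least likely to be CUTs, so establish membership before building strains.

Start with strand-specific RNA-seq replicates of your strain and its rrp6Δ counterpart in your medium. Put coverage on a scale of ten million mapped reads, average within genotype, and divide mutant plus one by wild type plus one at each position. Regard a continuous elevation of approximately twofold or greater as confirmation.

Ideally, redraw the transcripts as well, by running a hidden Markov model that discourages short segments over those ratios. Filter out rRNA, snRNA, snoRNA and genotype artefacts. Bridge same-strand gaps of up to 450 bp, adjusting by RT-PCR. Keep calls of at least 100 nucleotides that lie above the lowest third of nonzero mutant coverage. Link them to published entries wherever the overlap reaches 25% of either length.

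Then compare expression and fold change in confirmed and unconfirmed entries. Abundant RNAs that do not rise are poor CUT candidates, although other decay routes remain possible. Barely detected RNAs cannot be judged.

Your decision rests on the next plot. Overlay the entire list, the confirmed entries, the unconfirmed entries, coding genes and stable noncoding transcripts, using 500 bp around each end without stretching. Repeat at slightly different thresholds and, if you can, in another background. Check the ends against independent mapping, because imprecise ends can both conceal depletion and misplace your inserts.

If the dip lies mainly in unconfirmed entries, it gives no support for a CUT termination model, and I would postpone the constructs. If confirmed CUTs retain it, rule out neighbouring genes and nuclease bias, then choose your twelve from that group. The averages alone cannot establish a mechanism.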